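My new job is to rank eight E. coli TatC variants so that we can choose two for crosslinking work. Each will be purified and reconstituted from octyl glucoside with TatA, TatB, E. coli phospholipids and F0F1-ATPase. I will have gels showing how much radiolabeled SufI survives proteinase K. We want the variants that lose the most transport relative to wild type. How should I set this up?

A ranking needs a working wild type, and this recipe will leave even that essentially inactive, because the vesicles lack enough of the glycolipid MPIase. Every variant would look defective.

So I will obtain purified MPIase first. I will fuse each preparation with MPIase/diacylglycerol liposomes through three rounds of freezing, thawing and sonication, giving 5% of each relative to final phospholipid. Transported SufI can keep its signal peptide, so I will sum protected precursor and mature protein. I will pick the two variants by comparing those totals with equally supplemented wild type.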